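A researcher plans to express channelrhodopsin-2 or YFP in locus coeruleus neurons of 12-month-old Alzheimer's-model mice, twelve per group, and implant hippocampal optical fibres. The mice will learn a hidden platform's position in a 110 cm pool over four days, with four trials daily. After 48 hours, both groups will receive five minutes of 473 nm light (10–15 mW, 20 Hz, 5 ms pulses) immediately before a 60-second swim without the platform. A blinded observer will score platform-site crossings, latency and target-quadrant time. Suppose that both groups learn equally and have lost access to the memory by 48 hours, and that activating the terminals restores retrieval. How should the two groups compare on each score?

With the platform removed, a mouse that remembers its position swims there promptly and keeps searching nearby, while one that cannot retrieve the memory spreads its search around the pool.

Could stimulation mimic this by making mice swim faster? Extra speed could shorten latency and add a few crossings, but a mouse searching at random would still spend about a quarter of its time in each quadrant. The light is also aimed at hippocampal terminals and ends before the swim, making a large motor effect unlikely. Speed would therefore not account for a search concentrated in the correct place.

The channelrhodopsin-2 group should cross the platform site more often, reach it with a shorter latency, and spend clearly more than 25% of the trial in the target quadrant. The YFP group should make few crossings, take longer to arrive, and stay near chance, at about 15 of the 60 seconds. Because learning was equal and stimulation came only before the test, this pattern indicates restored retrieval.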